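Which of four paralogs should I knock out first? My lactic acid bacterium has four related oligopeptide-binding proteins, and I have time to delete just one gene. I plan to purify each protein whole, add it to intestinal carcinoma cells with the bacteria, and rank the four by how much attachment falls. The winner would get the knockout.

That ranking could put a real adhesin last. A soluble protein with a grip on both bacterium and host cell can create extra attachments. In Lactobacillus plantarum, 10 µg/ml of intact Lp_0018 lifts adhesion by a factor of roughly ten to thirty, and a relative that binds bacteria weakly can double it.

Screen all four for binding to each partner, and compare their effects on adhesion with albumin. Any that neither binds bacteria nor boosts attachment can be used whole. For the rest, drop the N-terminal region and verify that the remaining substrate-binding domain binds only host cells. Assay each domain beside its parent protein and albumin at 10 µg/ml. Use more than one line, since even the Lp_0018 domain inhibits only partly, and sometimes not at all.

Would a reduction mean that the domain has filled its native counterpart's sites? I think so. Could the paralogs share those sites? Possibly, which makes the order provisional. Choose the strongest inhibitor among the reagents that do not bind bacteria, then delete and complement that gene.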